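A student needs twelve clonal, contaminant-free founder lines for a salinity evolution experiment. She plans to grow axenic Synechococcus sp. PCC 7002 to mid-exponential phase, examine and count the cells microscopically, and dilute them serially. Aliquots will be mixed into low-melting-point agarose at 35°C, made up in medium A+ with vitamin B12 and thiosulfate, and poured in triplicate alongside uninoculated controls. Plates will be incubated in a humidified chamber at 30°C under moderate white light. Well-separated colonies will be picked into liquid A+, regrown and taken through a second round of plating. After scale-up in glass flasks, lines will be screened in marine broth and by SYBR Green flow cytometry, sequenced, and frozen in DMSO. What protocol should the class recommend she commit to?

For a colony to give us a clone, it must start from one cell that survives plating and stays apart from its neighbours. That comes easily with ordinary, well-dispersed bacteria, so let's see whether this cyanobacterium behaves similarly.

Filaments or sticky aggregates would be the main threat, because several cells could then found one tidy colony. PCC 7002, however, generally grows as single cells and dividing pairs, and any short chains are sisters anyway. She will see clumping during the microscope count, while the agarose restricts movement. Picking well-separated colonies through two rounds makes a mixed founder unlikely. The strain does carry several chromosome copies, but the many generations of colony growth and regrowth give existing variants time to segregate before sequencing.

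Could plating kill most cells and select unusual survivors? Some marine cyanobacteria are very sensitive to heat, agar impurities and peroxide, and depend on helper bacteria. This robust strain grows well around 38°C, so pouring at 35°C and incubating at 30°C are comfortable. Agarose and thiosulfate reduce the chemical stresses, and the medium supplies its required vitamin B12, so we are not favouring colonies with a contaminating provider. Humidification also limits evaporation, which could otherwise expose the founders to rising salinity before the experiment begins.

Then we have hidden contaminants. Marine broth alone would miss organisms that cannot grow in it, but SYBR Green cytometry can reveal cells containing DNA without photosynthetic pigment, and sequencing provides another view. With an axenic starting culture and uninoculated controls, there is little room for a persistent passenger. Screening after scale-up also covers the late handling steps, and DMSO is a suitable cryoprotectant for this strain.

The class should recommend that she go ahead with the protocol as written. I am fairly confident that the remaining risks of mixed ancestry, unintended selection and contamination are low, because the organism suits the method and her existing steps already cover its particular needs.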